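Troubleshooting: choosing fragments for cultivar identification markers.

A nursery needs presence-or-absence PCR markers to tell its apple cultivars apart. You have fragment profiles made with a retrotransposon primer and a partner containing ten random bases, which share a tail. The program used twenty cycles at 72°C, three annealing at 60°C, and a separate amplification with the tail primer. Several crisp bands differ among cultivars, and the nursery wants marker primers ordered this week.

The telling detail is that the random primer had only three cycles in which to bind, after the element's flanks had been copied linearly. Expect the crisp bands to be real insertion boundaries suitable for marker design.

It is tempting to start over with adapter ligation, since the apple genome offers so many places for random priming. However, each primer variant is scarce. An unrelated fragment must be primed this inefficient way at both ends, while a boundary needs it at only one. That explanation is inferred from work on one maize transposon family, so verify your material as follows.

1. Run the first reaction with each primer separately and with both, then reamplify all three. Only the pair should yield crisp bands.
2. If the random primer alone yields bands or heavy smearing, cut the 60°C cycles to one or two. Nest only if background persists.
3. Clone the informative fragments before sequencing, since their ends share a tail.
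4. Confirm that element sequence extends beyond the primer, then design each marker across the boundary.

Test every marker on all cultivars, because a missing profile band does not prove that an insertion is absent.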